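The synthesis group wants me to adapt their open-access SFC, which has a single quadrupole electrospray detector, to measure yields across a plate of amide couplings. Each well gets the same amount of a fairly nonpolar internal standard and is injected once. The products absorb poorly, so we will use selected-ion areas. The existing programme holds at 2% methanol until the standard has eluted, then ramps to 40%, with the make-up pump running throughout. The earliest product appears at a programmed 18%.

That opening hold worries me. It puts the peak that I divide everything by into the most CO2-rich part of the run, where the spray may pulse regardless of the make-up pump. The standard could arrive exactly on time with a different area in every injection. With one injection per well, I would mistake that for chemistry: a standard reading a fifth too low inflates a yield by a quarter.

First I need the composition at which the earliest product really elutes, so I will subtract the gradient slope multiplied by the delay time from the programmed 18%. Then I will remove the hold and begin a few points under that value. If it comes to 15%, I will try 11%.

This remedy has had little testing, so I want six injections of one spiked reaction mixture under each programme. I will compare the relative scatter of standard areas, product areas and their ratios, and confirm that early products remain resolved. Should the standard fall into the solvent front, or make the ratios noisier than the product areas alone, I will pick a more polar one that elutes among the products.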